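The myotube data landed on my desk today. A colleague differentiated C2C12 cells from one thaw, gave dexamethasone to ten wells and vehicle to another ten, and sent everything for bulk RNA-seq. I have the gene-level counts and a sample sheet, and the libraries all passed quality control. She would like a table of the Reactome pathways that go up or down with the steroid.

A rushed table could list pathways whose only distinction is that they contain two or three abundant genes that moved. Ten wells a side tempts me to run gene-set enrichment analysis (GSEA) with shuffled labels. But sister wells may barely differ, and then the signal-to-noise ratio (SNR) grows with read count. At a dispersion of 0.001, a doubling is worth about 3 at 100 reads and about 10 at 10,000. Shuffling wipes out those huge values, leaving a null that is too easy to beat.

So I need to find out what kind of replicates these are. I'll put the raw counts through edgeR for gene dispersions. Anything around 0.01 or less would worry me, while 0.3 would be reassuring. A cell line could easily sit in the middle.

The deciding evidence will be a plot. After median-of-ratios normalization, I'll calculate SNR as the steroid mean minus the vehicle mean, divided by the sum of the two standard deviations. I'll sort by average count and make a boxplot for each block of 1,000 genes. I can disregard fanning below a few tens of reads, but fanning that carries on upward means bias.

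In that case, every expressed gene goes into preranked GSEA with its signed SNR. I'll permute gene sets and choose classic scoring, so that an enormous value counts only for its rank. If the boxes are level and dispersions are mainly over 0.1, I can shuffle labels after all.

Then I'll read through each hit's leading-edge genes to see whether a few highly expressed transcripts are doing all the work. I'll also try size-matched random sets, expecting next to none under a false discovery rate of 0.05.

Passing that control won't address co-regulation, which makes gene-set permutation overconfident. It is still unclear which approach makes fewer errors overall, so her table will include correlation-aware camera results for the main pathways.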